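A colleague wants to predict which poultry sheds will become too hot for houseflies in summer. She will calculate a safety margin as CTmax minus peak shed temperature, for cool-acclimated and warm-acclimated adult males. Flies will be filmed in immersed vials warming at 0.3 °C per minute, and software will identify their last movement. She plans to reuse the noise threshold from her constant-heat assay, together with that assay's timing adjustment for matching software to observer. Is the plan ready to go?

The timing adjustment has to go, because it would exaggerate the safety margins. Under constant heat, automated last movement in houseflies comes up to about half an hour before the manual call, so her adjustment will add time. On a ramp with that threshold, automated CTmax is already higher than the manual value. Every ten minutes added would raise it by another 3 °C, and sheds that exceed the flies' limit could appear tolerable.

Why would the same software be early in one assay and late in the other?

The reasons haven't been established. Weak twitches might slip under the threshold during constant heat, while bubbles, debris or flicker might be counted after coma on ramps. The high readings could also stem from disturbances in particular recordings, rather than from ramping or the reused threshold. She therefore cannot assume that a new threshold would cure them.

She should proceed as follows.

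1. Total the activity in 15-second bins, subtract the maximum from motionless flies, and replace negatives with zero. This handles noise but leaves the bias to be measured.
2. Hand-score some ramp videos from both acclimation groups. This is the step on which the margins depend. Take automated minus manual CTmax, and test for an effect of method and its interaction with acclimation.
3. Graph movement against temperature, and rewatch flies whose endpoints lie far beyond the fall in activity. Each minute of delay is worth 0.3 °C.
4. Record the final midline crossing as well, stating how many flies never cross. Limited evidence shows it picking up acclimation effects missed by last movement. Automated crossing has no detectable bias on housefly ramps, but she should verify it, with one definition for person and software.

If the ramp scores agree, she can calculate margins from automated CTmax. A consistent offset should be reported, and supports only comparisons between groups within the ramp assay. Since her margins need absolute temperatures, she should base them on manual CTmax if she finds an offset, whether or not it varies by group.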